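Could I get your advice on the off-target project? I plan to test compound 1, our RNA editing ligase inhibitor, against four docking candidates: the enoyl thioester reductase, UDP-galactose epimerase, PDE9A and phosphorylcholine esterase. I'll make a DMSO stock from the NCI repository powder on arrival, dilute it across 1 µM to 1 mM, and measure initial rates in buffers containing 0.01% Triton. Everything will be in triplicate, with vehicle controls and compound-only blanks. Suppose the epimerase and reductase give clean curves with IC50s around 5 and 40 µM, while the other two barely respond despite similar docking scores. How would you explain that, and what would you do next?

My first reading is that compound 1 inhibits two of the four, with roughly an eightfold preference for the epimerase under your conditions. Similar docking scores don't promise similar potency, since scoring errors of a few kcal/mol span orders of magnitude in affinity. The split also makes chemical sense. The epimerase uses NAD+ and a nucleotide sugar, the reductase uses NADPH, and an inhibitor aimed at a ligase's ATP pocket could well suit such sites. Triton and your blanks make aggregation and optical interference unlikely.

What if the powder isn't what the label says? A 1% contaminant would need IC50s of roughly 50 and 400 nM to produce those curves, and a wrong compound would have to hit two of your four candidates by chance. Either can happen with repository material, but both ask more of coincidence than compound 1 behaving as a nucleotide mimic. A modest shortfall in purity would shift all the concentrations together and leave the ranking intact. Routine LC-MS characterisation of the lot will cover that for the write-up.

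So I'd stay with two likely real off-targets and two docking false positives. Next, vary substrate and cofactor to get the inhibition mode and Ki, starting with the epimerase, and check reversibility by dilution. Then measure the ligase IC50 with the same stock, because that comparison tells you how much selectivity you need to build in.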